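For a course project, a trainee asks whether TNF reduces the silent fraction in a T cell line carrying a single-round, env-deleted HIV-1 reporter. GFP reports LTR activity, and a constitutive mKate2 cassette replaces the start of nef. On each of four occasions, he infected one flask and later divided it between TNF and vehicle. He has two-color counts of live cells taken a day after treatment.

**1. Does the reporter's layout call for a redesign?**

No. Artificial latency is a concern when a constitutive cassette lies between the tat/rev coding exons, where it can deplete both proteins. The remedy is to move it downstream at the cost of Nef. His cassette is in nef, already beyond those exons, so he can use it as it stands. Placement effects vary between laboratories, and a routine tat/rev RNA comparison with the parent plasmid is the way to check any particular backbone.

**2. Must he adjust for infection level?**

No. Larger inocula lower the latent fraction, which is why different constructs are compared at matched total infection. Here, each treated sample and its control came from one flask, so they began with the same infection level.

**3. How should he analyze the counts?**

He should use the ordinary paired analysis. For each sample, he divides mKate2-only cells by all mKate2-positive cells. He then subtracts the TNF value from its vehicle value and reports the mean of the four differences with a 95% confidence interval.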